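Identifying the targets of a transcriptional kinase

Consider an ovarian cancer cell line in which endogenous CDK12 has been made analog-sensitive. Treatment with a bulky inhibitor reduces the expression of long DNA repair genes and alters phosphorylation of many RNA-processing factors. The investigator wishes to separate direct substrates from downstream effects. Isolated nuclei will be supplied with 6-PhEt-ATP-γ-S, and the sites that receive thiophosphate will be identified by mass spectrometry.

The most consequential choice precedes the harvest. Although the edited line seems ready to use, a kinase that is readily inhibited may produce so little labeling that established substrates escape detection. Whether this reflects scarce enzyme or previously phosphorylated sites is unresolved.

The practical remedy is to supplement the line with tagged, analog-sensitive CDK12. Immunoblotting must show increased expression, and immunoprecipitation must show association with cyclin K, which the kinase needs for activity. A severalfold increase in identified sites is possible, but its generality is uncertain.

Labeled aliquots are therefore alkylated with p-nitrobenzyl mesylate and blotted for thiophosphate ester. Supplemented nuclei should give clearly more signal than unsupplemented nuclei, wild-type nuclei with analog, or supplemented nuclei with ordinary ATP. Accepted sites must occur in all replicates and neither negative control, and should include noncanonical repeats of the polymerase II C-terminal domain.

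Because abundant kinase can modify inappropriate proteins, candidates require support from inhibitor phosphoproteomics at endogenous levels, including combined CDK12/13 inhibition. Supplementation is dispensable where native labeling is already strong, specific and reveals known substrates.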